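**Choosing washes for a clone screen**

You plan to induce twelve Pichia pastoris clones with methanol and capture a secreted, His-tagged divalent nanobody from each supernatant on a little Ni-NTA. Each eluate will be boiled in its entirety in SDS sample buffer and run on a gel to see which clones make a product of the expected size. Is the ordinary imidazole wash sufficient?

Yes. Nanobodies from methanol-induced Pichia can retain a yellow pigment through Ni-NTA, and preparations that must be free of it need an on-resin wash with 1% lauryldimethylamine N-oxide (LDAO), followed by a detergent-free rinse. Your samples, however, are going entirely onto a gel to show expression and size. The bands remain readable whether or not the eluate is yellow, so removing the color would not change your choice. Wash with 20 mM imidazole, elute with 300 mM, and pick the clones with a strong band at the right position.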